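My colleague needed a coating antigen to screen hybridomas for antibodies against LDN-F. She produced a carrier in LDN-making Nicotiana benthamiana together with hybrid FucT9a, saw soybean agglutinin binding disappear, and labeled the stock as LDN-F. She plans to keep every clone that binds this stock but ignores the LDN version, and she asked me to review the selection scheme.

Lectin binding disappears both when LDN gains fucose and when an antenna has no GalNAc to offer. Hybrid FucT9a produces both outcomes in plants, leaving modest LDN-F mixed with substantial fucosylated terminal GlcNAc. Her scheme could therefore select antibodies against the wrong motif.

I advised characterizing the antigen first. Weak staining with an established anti-LDN-F antibody, run beside the LDN control, would be a warning, although clear staining would not prove abundance. The deciding step is mass spectrometry of glycans freed by PNGase A, before and after digestion with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Once the control digests fully, she should look for two resistant products on the same core, 203 Da apart. The lighter lacks GalNAc. Dividing each peak by the total glycan intensity after digestion gives its rough share.

If the lighter product is prominent, she should remake the antigen with schistosome FucTD or FucTE. These suppress lectin binding too, yet yield mainly LDN-F with no detectable fucosylated GlcNAc. Evidence beyond one carrier in this host is lacking, so the replacement needs the same analysis before she chooses clones.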